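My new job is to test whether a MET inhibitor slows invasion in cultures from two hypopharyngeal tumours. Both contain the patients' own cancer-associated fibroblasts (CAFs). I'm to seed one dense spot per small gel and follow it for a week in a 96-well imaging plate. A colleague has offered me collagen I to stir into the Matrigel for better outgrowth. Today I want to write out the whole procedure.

I see the appeal, since Matrigel and plain serum medium give small tumoroids that stay put. But in dense head and neck cultures with CAFs, raising the collagen makes small gels contract and come apart, typically around day five. I'd lose the end of my week, or read shrinkage as drug activity. Perhaps collagen makes CAFs tug harder, or perhaps the mixed gel is just easier to gather up. Whichever it is, I'll leave collagen out and get invasion from the medium.

1. I'll condition DMEM/F12 containing 10% serum on CAFs and combine it 1:1 with complete Endothelial Cell Growth Medium 2.
2. I'll expand both cultures in that mixture, because endothelial medium alone on plastic gives spheroids with no CAFs. Even in the mixture, cultures on plastic eventually contract, so I won't leave them sitting indefinitely.
3. I'll set 30 µL of pure 4 mg/mL Matrigel per well for two hours.
4. I'll spot 5,000 cells at one point on the surface. For invasion within the gel, I could instead add another 10 µL of Matrigel and inject the cells in 5 µL into its centre before it sets. Surface spotting is the version known to last seven days, so I'm choosing that.
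5. I'll feed with the mixture, plus inhibitor or vehicle, and measure outgrowth through day seven.

If someone later needs collagen fibres, I'll first seed the proposed blend and pure Matrigel alongside cell-free gels, all in assay medium, and photograph whole gels daily for the full period. Failed cell-free gels mean fixing the preparation. If only seeded collagen gels shrink or tear, I drop collagen or finish earlier. If seeded Matrigel contracts too, I shorten the assay. Intact collagen gels with both cell types growing can stay, rechecked for each isolate. This reveals contraction without explaining it.

The MET question needs no fibres, so I'm declining the collagen.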